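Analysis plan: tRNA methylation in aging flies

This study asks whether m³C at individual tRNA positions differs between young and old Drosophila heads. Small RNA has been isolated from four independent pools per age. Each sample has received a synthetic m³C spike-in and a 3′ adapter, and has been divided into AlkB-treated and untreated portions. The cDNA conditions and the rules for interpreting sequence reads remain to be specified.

All libraries will use ProtoScript II, because this M-MuLV derivative traverses m³C with substantial misincorporation. Selecting by low general fidelity or m¹A performance would favor HIV-derived enzymes without ensuring more signal at this base.

Reactions will contain the supplied buffer, 1 mM dNTPs and 10 mM DTT. One hour at 42 °C will precede a precautionary 16 hours at 35 °C. Second-adapter ligation to cDNA will retain truncations.

Because the enzyme ranking may depend on buffer and sequence, performance will be verified on the spike-in as mutated read-through reads divided by all reads reaching the site, including stops.

Mutation rate will equal non-C calls divided by coverage. Sites must initially reach 20 reads, 20% mutation and 50% AlkB sensitivity in either age group, with sensitivity defined as 1 − (treated rate / untreated rate). Background and replicate agreement will guide adjustments, and position 32 of serine and threonine tRNAs will provide positive controls.

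Ages will be compared using pools as replicates. Differences will be reported as relative, and new sites as unconfirmed candidates.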